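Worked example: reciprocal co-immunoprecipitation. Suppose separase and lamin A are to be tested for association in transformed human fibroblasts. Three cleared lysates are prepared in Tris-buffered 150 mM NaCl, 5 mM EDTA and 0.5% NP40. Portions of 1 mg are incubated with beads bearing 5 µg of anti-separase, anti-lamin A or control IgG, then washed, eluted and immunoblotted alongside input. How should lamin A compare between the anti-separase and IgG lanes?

Let's follow lamin A as the detergent arrives. If it is polymerised in the lamina, it mostly stays insoluble and leaves with the pellet. If it belongs to the nucleoplasmic pool, or was released during mitosis, it can enter our lysate, along with any separase bound to it. We lose much of the total, but 1 mg of lysate should leave enough to blot, and the input lane checks this. During incubation and washing, it meets near-physiological salt and mild detergent, which a reasonably stable complex should survive.

Could it be held to separase only by DNA or RNA? Both proteins can bind DNA, and EDTA suppresses many nucleases. However, we have not sheared the chromatin, so most of it pellets during clearing. Bridging would require enough soluble fragments carrying both proteins through every wash, which is possible but unlikely to dominate. Nuclease treatment, with magnesium restored, would test this if we wanted to pursue the mechanism.

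If the proteins associate, we should see a clear lamin A band in the anti-separase lane, representing a small fraction of input, and little or none with IgG. Recovering separase with anti-lamin A would reinforce that reading, supporting association in the soluble pool without establishing direct binding.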